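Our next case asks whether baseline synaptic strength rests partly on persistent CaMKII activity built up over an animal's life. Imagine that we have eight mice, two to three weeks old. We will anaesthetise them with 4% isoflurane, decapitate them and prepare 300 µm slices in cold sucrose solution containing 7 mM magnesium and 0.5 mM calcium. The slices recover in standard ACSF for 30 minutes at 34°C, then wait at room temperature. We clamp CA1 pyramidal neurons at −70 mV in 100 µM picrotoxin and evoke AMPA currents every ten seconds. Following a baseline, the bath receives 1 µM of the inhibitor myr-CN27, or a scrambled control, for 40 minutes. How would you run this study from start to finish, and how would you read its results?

The inference depends on the slice retaining the state it had in the mouse. Cutting releases glutamate and depolarises cells, so it could create fresh CaMKII activity. To explain a substantial inhibitor effect, though, it would have to potentiate much of the sampled input lastingly. Cold, high magnesium and low calcium all suppress the necessary release and NMDA receptor calcium entry, making that unlikely to dominate. You can check by cutting and recovering some slices in APV.

I would allow at least an hour's recovery, cut off CA3 to prevent bursting in picrotoxin, and stimulate Schaffer collaterals. Record a stable ten-minute baseline, then apply coded inhibitor or scrambled peptide, using one cell per slice and both treatments in every mouse. Exclude cells whose series resistance changes by more than 20%, and compare the final five minutes with baseline, treating mouse as the unit.

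Rundown or membrane effects of the myristoyl group could also reduce currents, but a similarly myristoylated scrambled peptide captures both. Stable paired-pulse ratios and NMDA currents, sampled separately, would support a postsynaptic AMPA effect.

I expect a gradual decline with myr-CN27 and little change with the control. Read that difference as evidence that ongoing CaMKII function, whether catalytic or through GluN2B binding, supports baseline strength and probably predates slicing. A flat result needs confirmation that the peptide blocks LTP. Showing that the contribution accumulated through experience would additionally require manipulating activity or NMDA receptors in the living animal.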